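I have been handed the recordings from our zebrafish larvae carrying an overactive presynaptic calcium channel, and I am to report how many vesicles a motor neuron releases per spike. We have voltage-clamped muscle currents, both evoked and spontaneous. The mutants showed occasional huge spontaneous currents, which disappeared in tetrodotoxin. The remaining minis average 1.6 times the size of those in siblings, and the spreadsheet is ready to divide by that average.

I can't assume those remaining minis are single vesicles. At hyperexcitable synapses they can stay inflated after tetrodotoxin or calcium removal, probably through multivesicular release, so dividing would undercount vesicles. I'll leave out tetrodotoxin and lower calcium separately for each genotype until about 80% of stimuli fail, when roughly 90% of successes should be single vesicles. From about 100 successes, I'll take the first amplitude peak above the failures as quantal size and divide my normal-calcium evoked current by it. The evidence is indirect and comes from flies, so I'll check that the peak stays put in still lower calcium.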